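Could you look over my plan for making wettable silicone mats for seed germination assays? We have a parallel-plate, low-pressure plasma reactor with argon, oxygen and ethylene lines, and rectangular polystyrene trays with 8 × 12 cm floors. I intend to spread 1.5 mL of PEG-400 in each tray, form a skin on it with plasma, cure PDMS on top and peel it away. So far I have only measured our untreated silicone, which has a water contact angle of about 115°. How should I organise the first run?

Change the amount of PEG before anything else. On your 96 cm² floor, 1.5 mL stands about 156 μm deep, and you need 20–30 μm.

Covering the floor seems sufficient because plasma only reaches the surface. However, the skin buckles, sending troughs some 20–50 μm downward. These probably need to rest on the tray to carry the PDMS. Beyond roughly 50 μm of liquid, expect an incomplete skin and a mat as hydrophobic as your untreated silicone. A rectangular tray offers no escape from this.

So little PEG is hard to spread with a pipette, so proceed as follows.

1. Activate an empty tray with Ar/O2 plasma to make it wettable, and weigh it.
2. Flood the floor with about 10 g of PEG-400.
3. Tip the tray until its opening faces downward at about 35°, and drain it under vacuum for 60 minutes. This also degasses the liquid.
4. Reweigh it. Depth in micrometres is 10,000 × m/(1.123 × 96), where m is the retained mass in grams. Aim for about 0.21–0.33 g, and adjust the draining time until you get there. PEG on the walls makes the estimate too high.
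5. Treat with argon, deposit about 200 nm of ethylene plasma polymer, and treat with argon again. Ar/O2 alone gives patchier surfaces.
6. Cast only on a matte, closed skin. If it is clear or cloudy in places, drain the next tray longer.
7. Cure, peel and rinse, then measure angles at several positions. Check for PEG infrared bands near 2860 and 3100–3650 cm⁻¹.

If you still read about 115°, revisit depth before touching the reactor settings. The evidence for this window comes from one dish size and reactor, and floor contact is inferred, so confirm it with a few trays drained to different weights.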